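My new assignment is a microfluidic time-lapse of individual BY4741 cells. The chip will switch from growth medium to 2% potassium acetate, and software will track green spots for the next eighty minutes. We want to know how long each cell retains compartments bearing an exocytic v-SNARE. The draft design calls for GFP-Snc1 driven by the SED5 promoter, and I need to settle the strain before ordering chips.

I should load cells carrying GFP-Snc2, tagged once at the N-terminus and expressed from its own locus with the SED5 promoter. The tracker ends a track whenever a spot loses contrast. Weak GFP-Snc1 rapidly goes diffuse in almost all cells in acetate, so the software would log surviving compartments as lost. GFP-Snc2 remains bright on a few enlarged puncta, although why the two differ is unknown. Drs2 or Tlg2 can tell me what those puncta are. I will track Snc2 in green and confirm its location with Drs2-3xmCherry in red.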